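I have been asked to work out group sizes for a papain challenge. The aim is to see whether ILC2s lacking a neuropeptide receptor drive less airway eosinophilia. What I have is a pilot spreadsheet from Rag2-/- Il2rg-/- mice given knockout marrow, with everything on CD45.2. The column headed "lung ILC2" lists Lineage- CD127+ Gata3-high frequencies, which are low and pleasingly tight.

Before calculating anything, I need to know that these mice have donor ILC2s to challenge. The strain can keep a few immature lung cells of its own that would land in that column. Tight values don't comfort me, since a steady background would look the same. If the graft made no ILC2s, I could mistake missing cells for poorly functioning ones.

Some labs find this population and others don't, and its function is unknown. I'll have to look in our own animals.

The host cells lack ST2 and CD25, so I'll request a stain that requires both after gating Gata3-high RORγt- cells. Alongside the knockouts I need uninjected hosts and wild-type recipients, all given the same irradiation. The former should leave my final gate practically blank, and the latter should fill it. I also want absolute numbers, plus B or T cells to show that the grafts took.

If knockout double-positives stand well clear of background, I can plan the challenge. If there are only marker-negative cells, the pilot stays inconclusive until we sort and genotype them.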